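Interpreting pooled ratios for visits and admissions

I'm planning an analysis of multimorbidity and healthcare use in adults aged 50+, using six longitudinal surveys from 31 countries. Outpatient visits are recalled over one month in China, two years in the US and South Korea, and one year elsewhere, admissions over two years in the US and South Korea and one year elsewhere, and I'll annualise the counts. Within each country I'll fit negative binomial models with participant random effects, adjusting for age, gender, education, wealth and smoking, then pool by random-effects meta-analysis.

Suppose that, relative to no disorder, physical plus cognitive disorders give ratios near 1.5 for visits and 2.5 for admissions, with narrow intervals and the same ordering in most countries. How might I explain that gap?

Different recall windows could make absolute rates hard to compare, since long windows lose more visits to forgetting. However, each ratio compares people within one country answering the same question, so proportional under-reporting and the annualising factor cancel. Recall would have to differ by disorder group to matter. The models are best fitted to the original counts with the window as an offset, which annualises while preserving the count distribution.

Cognitive impairment could produce such differential recall, because routine visits are easier to forget than admissions. To create the whole gap, though, affected participants would have to report only about 60% as large a share of their visits as the reference group (1.5/2.5), while recalling admissions equally well. Some contribution is plausible, but that much across most countries and differing windows is unlikely.

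The gap is therefore best read as a real, stronger relative association with admissions. People without disorders still attend for check-ups and minor complaints, giving visits a substantial baseline, whereas they are seldom admitted. Physical and cognitive disorders together bring frailty, falls, infections and medication errors, and make acute illness harder to manage at home. Cognitive impairment may also hinder arranging and attending appointments, restraining outpatient use despite greater need. These are plausible explanations, and the ratios alone do not show that missed outpatient care causes admissions. Absolute rates should accompany them, since a 50% rise in common visits can represent more events than a 150% rise in rare admissions.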